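Seeing targocil stop Staphylococcus aureus in broth, you might conclude that a much bigger dose must work in serum. The drug blocks export of a cell wall polymer. Yet in serum that polymer can go on accumulating despite it, and nobody knows why. The general point is that a cell which yields to a challenge in a simple liquid may stand up to it in a more lifelike one.

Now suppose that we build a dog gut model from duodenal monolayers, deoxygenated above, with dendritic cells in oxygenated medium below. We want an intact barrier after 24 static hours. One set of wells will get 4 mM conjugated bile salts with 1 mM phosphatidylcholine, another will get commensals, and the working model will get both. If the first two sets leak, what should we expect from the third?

We are again forecasting from simpler liquids to a fuller one. The first two sets are our broth, and the third is our serum. Add up the injuries and you will predict disaster, and perhaps never plate the condition you need.

The bacterial story only tells us to doubt that sum. The more specific hint comes from human duodenal cultures, where bile and commensals can each be destructive alone and yet leave the epithelium healthy together. That rests on little evidence and has no established mechanism, so for the dog, survival is a possibility we must test.

Plate the third set regardless, at 2, 4 and 8 mM bile with the same lipid ratio. Stain for dead cells and measure Lucifer Yellow passage. If protection holds, some combined wells should look like hypoxic wells given neither ingredient. Choose your dose among those, without asking the first two sets to survive.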